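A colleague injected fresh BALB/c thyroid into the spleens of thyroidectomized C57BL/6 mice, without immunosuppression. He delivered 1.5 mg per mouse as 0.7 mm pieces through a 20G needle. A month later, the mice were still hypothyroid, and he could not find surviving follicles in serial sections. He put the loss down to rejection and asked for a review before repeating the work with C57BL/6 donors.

The pieces were 0.7 mm wide, which is already the preferred size for this site. Missing splenic grafts raise concern about preparation when thyroid has been minced to around 0.2 mm, because such fragments can disappear even in matched hosts, probably from cutting injury. That cause is absent here. Rejection is the ordinary and appropriate reading, since mismatched grafts are usually lost within about ten days. He should proceed with matched donors and the same preparation. Success varies between laboratories, so he should confirm follicle survival in the first recipients.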